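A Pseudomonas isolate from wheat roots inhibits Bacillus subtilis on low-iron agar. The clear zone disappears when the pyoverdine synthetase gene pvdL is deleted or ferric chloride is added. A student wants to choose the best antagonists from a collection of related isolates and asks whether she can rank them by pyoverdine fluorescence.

**How do such results arise?** Either pyoverdine inhibits Bacillus, or another antimicrobial depends on its pathway. Deletion and iron both shut that pathway down, so neither separates these explanations.

**What could go wrong with her ranking?** Fluorescence might track a compound that contributes little inhibition.

**What should she do first?** She should test HPLC-pure pyoverdine on the same agar at the concentration colonies produce, then measure production and inhibition across several low-iron media and mutants. Weak inhibition by pure pyoverdine, or plentiful pyoverdine without antagonism, means she should rank by bioassay.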